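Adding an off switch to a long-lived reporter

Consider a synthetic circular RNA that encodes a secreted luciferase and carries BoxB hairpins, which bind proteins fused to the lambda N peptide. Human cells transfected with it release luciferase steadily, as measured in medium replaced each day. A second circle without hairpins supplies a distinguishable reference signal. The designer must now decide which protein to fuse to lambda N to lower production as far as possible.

Try CNOT7 and DCP1A first. Their roles in tail and cap removal seem irrelevant to a circle, yet tethering either can remove roughly nine tenths of output or more. The circle-decay factor YTHDF2 appears considerably weaker. Catalysis is a poor guide, since even inactive CNOT7 represses.

Deliver each fusion as capped, tailed mRNA. At 48 hours, divide its reporter/reference ratio by that obtained with a neutral fusion, and choose the lowest. The evidence is narrow and rests on MS2 tethering, so confirm strong, hairpin-dependent repression with BoxB.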